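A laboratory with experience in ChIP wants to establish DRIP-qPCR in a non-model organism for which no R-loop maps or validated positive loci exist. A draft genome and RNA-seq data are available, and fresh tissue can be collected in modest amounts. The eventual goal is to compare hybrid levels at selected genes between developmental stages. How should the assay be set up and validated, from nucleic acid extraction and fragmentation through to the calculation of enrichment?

Use standard DRIP, with RNase H sensitivity as the test of a true positive. Isolate nuclei from fresh tissue, lyse overnight in SDS and proteinase K at 37 °C, then extract with phenol-chloroform and precipitate, without vortexing or RNase A. Digest with a restriction cocktail chosen in silico to give fragments of roughly 1 to 5 kb and leave amplicons intact.

From the RNA-seq data, choose about ten highly expressed, single-copy genes, favouring G-rich non-template strands, plus three silent regions. Confirm primer efficiencies of 90 to 110%.

Add a fixed amount of synthetic hybrid or an in vitro transcribed R-loop plasmid, split each sample, and treat half with RNase H. Save 10% of each as input, then incubate about 4 µg with 10 µg S9.6 overnight at 4 °C. Capture on protein G, wash three times, elute with SDS and proteinase K, and purify. Pilot on your most plentiful stage, alongside human cells tested at RPL13A.

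S9.6 also binds double-stranded RNA, which qPCR will not detect but which can compete for antibody. This may not matter in your preps, so run the pilot with and without RNase III pretreatment. If recovery improves, treat both halves of every sample at all stages.

With equal final volumes, percent input is 100 × 2^(input Ct − 3.32 − IP Ct), where input equals one tenth of the IP material. Good positives typically recover 1 to 15%, exceed silent regions about tenfold, and largely disappear with RNase H. If none emerge, run one DRIP-seq to find some.

Compare stages using at least three biological replicates, processed together and normalised to spike-in recovery, and interpret differences alongside expression.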